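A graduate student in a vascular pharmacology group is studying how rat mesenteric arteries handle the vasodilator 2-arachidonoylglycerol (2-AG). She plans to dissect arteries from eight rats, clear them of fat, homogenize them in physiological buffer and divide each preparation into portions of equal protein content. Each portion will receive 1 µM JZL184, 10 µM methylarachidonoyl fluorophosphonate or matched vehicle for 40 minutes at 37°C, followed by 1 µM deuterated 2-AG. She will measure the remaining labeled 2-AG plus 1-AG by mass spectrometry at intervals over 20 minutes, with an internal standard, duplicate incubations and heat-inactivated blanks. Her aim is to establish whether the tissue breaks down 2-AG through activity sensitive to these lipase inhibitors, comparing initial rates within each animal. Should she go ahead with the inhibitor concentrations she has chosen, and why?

JZL184 owes its reputation as a potent monoacylglycerol lipase inhibitor largely to the mouse and human enzymes, and it is roughly ten times weaker against the rat enzyme. Since these are rat arteries, a concentration borrowed from mouse work could leave activity standing and make the tissue look insensitive.

Whether that matters here depends on how the drug acts. JZL184 carbamoylates the catalytic serine, so inhibition accumulates with time. A concentration of 1 µM is still above what is needed to inhibit half the rat enzyme, and she allows 40 minutes at 37°C before any substrate competes. Homogenization removes the barrier of the vessel wall, while clearing the fat removes both a sink for lipophilic drugs and a source of adipocyte lipase. We should therefore expect substantial inhibition, though perhaps not complete inhibition.

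The second compound covers that uncertainty. At 10 µM, methylarachidonoyl fluorophosphonate should irreversibly block monoacylglycerol lipase along with most other serine hydrolases likely to attack 2-AG. Such breadth would be a flaw if she wanted to name the enzyme, as would the ability of JZL184 to inhibit some carboxylesterases. Her question is only whether breakdown is sensitive to these inhibitors, and both suit that purpose. Raising JZL184 would mostly trade selectivity for coverage that the second compound already provides.

Could the substrate disappear for other reasons? In buffer, 2-AG readily rearranges to 1-AG, but summing the isomers prevents that from being scored as breakdown. The deuterium label separates added substrate from any the tissue makes, the internal standard corrects for recovery, and heated blanks reveal chemical loss and adsorption. Oxygenases might consume some substrate, but that would be expected to appear as loss persisting with the inhibitors. Finally, comparing initial rates within each of eight animals keeps differences between rats from obscuring the drug effects.

She should go ahead with both concentrations. We can be fairly confident that they will reveal inhibitor-sensitive breakdown if it is appreciable, with the broad inhibitor likely to have the larger effect.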